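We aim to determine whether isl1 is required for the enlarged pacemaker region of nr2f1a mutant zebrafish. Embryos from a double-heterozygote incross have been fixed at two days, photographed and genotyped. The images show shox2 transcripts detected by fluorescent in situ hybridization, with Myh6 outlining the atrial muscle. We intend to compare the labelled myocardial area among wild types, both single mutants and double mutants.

The area comparison will proceed as intended. Such scoring can mislead with fgf13a:EGFP, because that reporter also marks epicardial cells that accumulate in older double mutants and imitate extra pacemaker tissue. Here the signal is endogenous shox2 in early myocardium, so those cells do not contribute.

We will measure shox2-positive area blind to genotype, divide by atrial area, and compare the four groups. Loss of the enlargement in double mutants will support a requirement for isl1, while its persistence will argue against one.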